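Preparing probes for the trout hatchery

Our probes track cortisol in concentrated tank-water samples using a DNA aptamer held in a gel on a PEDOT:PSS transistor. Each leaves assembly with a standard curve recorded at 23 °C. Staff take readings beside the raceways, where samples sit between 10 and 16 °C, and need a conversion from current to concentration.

1. Repeat the standards in sample matrix at 10, 13 and 16 °C. Cortisol carries no charge, so output depends on DNA rearrangement, which cooling can abolish or flip without stopping binding. A fresh blank only corrects the offset.
2. Record each change S with its sign, and fit S = Smax·c/(K + c) separately per temperature, since pooling could cancel opposite responses.
3. Hold samples where the response is strong, and convert using that curve alone.
4. If all three curves are flat, try warmer settings, as the aptamer may work in a heated holder.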